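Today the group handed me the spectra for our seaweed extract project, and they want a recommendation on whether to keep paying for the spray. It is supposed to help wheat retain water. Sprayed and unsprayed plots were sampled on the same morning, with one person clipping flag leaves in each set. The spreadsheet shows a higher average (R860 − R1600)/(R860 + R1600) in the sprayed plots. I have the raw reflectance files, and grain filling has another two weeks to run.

A quick recommendation could credit the spray for the way someone held the clip. If the person in the sprayed plots favored undersides, I'd expect this result even from a useless product. That side of a flag leaf tends to reflect more at 860 nm and less at 1600 nm, and both raise the index.

Could the underside really be wetter? I can't conclude that, because the intense water bands around 1400 and 1900 nm look deeper from above. Structure or dry matter more likely explains the 1600 nm gap.

So I need fresh scans of both sides of each sampled leaf, in sprayed and control plots. I'll model side, spray and their interaction, allowing for plot and leaf, and see whether the advantage survives within one side.

Meanwhile, I'll fit PROSPECT to the existing files to retrieve equivalent water thickness, which should be much less sensitive to orientation. That expectation has thin support, so I'll check it against my pairs and against (fresh mass − dry mass)/area. I'll back the spray only if its advantage holds up.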